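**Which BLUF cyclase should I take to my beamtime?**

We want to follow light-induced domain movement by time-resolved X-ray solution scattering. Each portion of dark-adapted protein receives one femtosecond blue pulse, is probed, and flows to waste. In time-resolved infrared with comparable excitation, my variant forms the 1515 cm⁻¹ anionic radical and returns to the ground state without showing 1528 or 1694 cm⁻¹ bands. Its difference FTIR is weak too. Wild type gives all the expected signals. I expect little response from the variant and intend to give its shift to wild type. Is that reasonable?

Each portion of your sample gets one pulse and is then discarded. Your signal therefore depends on yield per excitation, which is just what the time-resolved infrared reports, so your plan is reasonable.

Spectra like yours can mislead when someone uses them to predict catalysis under continuous illumination. There, molecules get repeated chances to switch, and a lit state lasting seconds can accumulate despite a tiny yield. Weak difference FTIR does not exclude activity either, because a population that is active beforehand cancels out. In your experiment, however, nothing can accumulate. Any protein already in the lit conformation will also cancel from your laser-on minus laser-off scattering, so it cannot rescue the signal.

I would make the usual feasibility estimate.

1. Normalize the variant and wild-type infrared data to their initial flavin bleach, so that you compare equal numbers of excited molecules.
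2. Read the 1694 cm⁻¹ amplitude at a delay where the wild-type product has fully formed. Since the variant has no visible band, use about three times the baseline noise as an upper limit.
3. Divide that limit by the wild-type amplitude. This bounds the relative yield, assuming that the product bands have similar intrinsic strengths.
4. Multiply the expected wild-type scattering difference by that ratio, assuming the same concentration, excited fraction and movement per switched molecule.
5. Work out the averaging required. Time to reach a given signal-to-noise ratio grows as the inverse square of the signal, so a tenth of the signal needs about a hundred times as many shots, and correspondingly more protein.

Unless your infrared data are so noisy that the bound is uninformative, give the shift to wild type. In your records, describe the variant as having no detectable light-state formation after a single pulse, which is the property this experiment depends on.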